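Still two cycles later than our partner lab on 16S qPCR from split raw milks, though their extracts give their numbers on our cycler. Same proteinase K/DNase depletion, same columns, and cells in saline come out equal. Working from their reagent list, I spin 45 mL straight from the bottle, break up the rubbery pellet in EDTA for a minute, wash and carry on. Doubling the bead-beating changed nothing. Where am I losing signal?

You're probably losing it in that rubbery pellet, by adding EDTA after the spin instead of before. Spinning untreated milk packs casein around the cells, and a minute in EDTA is unlikely to dissolve it. Leftover casein probably hampers the proteinase K step, and cells can leave with discarded fragments. Equal results in saline fit a milk-specific loss, here about fourfold.

Ask your partners when they add EDTA, and for their other handling steps, since a reagent list omits timing and temperature. I'd check these in order:

1. Mix 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into your 45 mL before spinning. This binds calcium and disperses casein before it can compact, so the pellet should no longer be rubbery.
2. If you must treat the pellet, longer contact may help, though it may not match early addition. Resuspend thoroughly in their EDTA concentration at pH 8 and mix for 10 to 15 minutes, until the lumps disappear and the suspension clears. Either way, wash well afterwards, because EDTA inhibits DNase.
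3. Bacteria may be leaving with the cream. Invert the bottle thoroughly before sampling, and try warming briefly to 37 to 40°C before spinning.

Split one well-mixed milk and compare your current method with each change in duplicate. Extract the cream and repelleted washes from your usual prep too, to see where the cells go. Then keep to one method, since switching mid-study could mimic a change in bacterial load.

Also run an existing extract at 1:10. A shift well under 3.3 cycles means inhibition, calling for a cleanup. If the gap survives all this, process one bottle side by side with your partners.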